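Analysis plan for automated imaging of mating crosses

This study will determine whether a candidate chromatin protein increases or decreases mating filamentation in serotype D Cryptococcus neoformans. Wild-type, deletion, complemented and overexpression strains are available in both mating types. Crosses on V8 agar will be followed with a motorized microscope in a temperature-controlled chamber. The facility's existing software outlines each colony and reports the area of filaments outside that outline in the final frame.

The primary outcomes will be time of onset and filament frequency in sparse interior fields. Final area outside the colony will be descriptive only. A cross that has lost a repressor can be filamenting near hour 8 and nevertheless end with less peripheral growth, so the default output could invert our conclusion.

1. Samples will be prepared on slides carrying a thin V8 film. Partners will be combined in equal numbers, adjusted to a common total, diluted and spread by tilting. A pilot will select a dilution that gives separated cells and preserves wild-type filamentation. Each parent will also be spread alone.

2. The chamber will be humidified and held at 26°C. All genotypes will receive identical illumination, including imaging exposures.

3. Interior positions of similar density will be chosen before filaments appear and imaged hourly at 100–200×. Edge positions will be stored as a separate series.

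4. Onset will be the first frame with a visually confirmed filament in each field. Frequency will equal filament count divided by microcolony count, compared at about 8–9, 18 and 44 hours. The pilot will fix the first comparison at a time when wild type shows little or nothing under our lighting. Fields will be averaged within each independently prepared cross.

5. Advanced onset with raised interior frequency in the deletion will be classified as repression by the protein, regardless of final edge area. Delayed onset with lowered frequency will support promotion. Other patterns will remain unresolved. Basidium timing will not enter the decision.

6. We will check for an opposite shift on overexpression and for agreement with pheromone transcripts, collected at three-hour intervals from mixing to hour 12 and at hour 24. Complementation will establish only that the gene causes the phenotype.

Support for this design comes mainly from images of a single regulator, and outcomes in other laboratories have been mixed. The analyst will therefore score ordinary spots grown concurrently and report whether the two readouts actually diverge in our strains.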